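Dear Mei,

Speech researchers use software to remove natural vowel variation from what speakers hear of themselves. Even when set to remove that variation it can leave much of it, probably through tracking and filtering errors. Any design built on a nominal zero inherits whatever actually gets through. Consider your schedule in that light.

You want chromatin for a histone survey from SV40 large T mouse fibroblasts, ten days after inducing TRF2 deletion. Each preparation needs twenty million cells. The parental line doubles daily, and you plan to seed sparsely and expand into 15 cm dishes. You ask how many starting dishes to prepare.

Extrapolating that growth assumes that a suppressed brake stays suppressed under heavy load. An incomplete block may hold in ordinary conditions and fail under pressure. Large T is your software setting, and the damage response is what gets through, although the mechanisms are unrelated. You would overestimate your harvest badly.

These cells are not p53-null. Sustained uncapping induces p53 targets, probably through incompletely inhibited p53, and proliferation stops, though p53's share in that arrest is untested. Expand before deletion, and budget as though no further growth will occur. Use a pilot dish to measure day-ten recovery, then divide twenty million by that yield to get your dish number. Check Cdkn1a, Mdm2 and Gdf15 against undeleted cells before describing the chromatin as coming from p53-inactive cultures.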